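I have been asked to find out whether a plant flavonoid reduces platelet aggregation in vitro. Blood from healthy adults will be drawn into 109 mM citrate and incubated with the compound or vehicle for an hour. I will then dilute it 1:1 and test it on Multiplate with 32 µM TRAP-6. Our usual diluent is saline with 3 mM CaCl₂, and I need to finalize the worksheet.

Is there any reason to drop the calcium? It gives about 20 units less TRAP aggregation than plain saline when citrated blood is tested five minutes after collection. My incubation alone takes an hour, so no aliquot will be that fresh. From 30 minutes onward, calcium gives about 20 units more, which is what I want in my vehicle controls.

I will keep 154 mM NaCl with 3 mM CaCl₂, run compound and vehicle side by side, and finish within 120 minutes of the draw, as usual.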